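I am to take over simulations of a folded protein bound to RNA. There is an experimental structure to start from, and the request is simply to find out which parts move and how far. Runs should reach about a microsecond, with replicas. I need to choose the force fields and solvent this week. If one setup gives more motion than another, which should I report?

I can't judge by the amount of motion until I know the structure survives. Polarizable O3P with ff19SB/OL3 unravels some RNA-bound proteins in hundreds of nanoseconds, starting with long loops and chain ends, and that can look like thorough exploration. Fixed-charge water is kinder to proteins. Yet over microsecond runs OPC disrupts certain intricate RNA folds, along with the protein-RNA interface in the L1 stalk.

At my run length, ff14SB/OL3 in SPC/E may be safer, though it can make complexes too compact. I'll pair it with matching ions and use constant pressure, 310 K and 4 fs steps with repartitioned hydrogen masses.

I need three contact lists from the starting structure, covering the protein, the interface and the RNA tertiary fold. I'll follow each for the whole microsecond and keep an eye on any structural metals. Should I add matched OPC runs, contacts that repeatedly stay lost only there will count as probable damage, and I'll look at them directly. The SPC/E replicas go into the queue first.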